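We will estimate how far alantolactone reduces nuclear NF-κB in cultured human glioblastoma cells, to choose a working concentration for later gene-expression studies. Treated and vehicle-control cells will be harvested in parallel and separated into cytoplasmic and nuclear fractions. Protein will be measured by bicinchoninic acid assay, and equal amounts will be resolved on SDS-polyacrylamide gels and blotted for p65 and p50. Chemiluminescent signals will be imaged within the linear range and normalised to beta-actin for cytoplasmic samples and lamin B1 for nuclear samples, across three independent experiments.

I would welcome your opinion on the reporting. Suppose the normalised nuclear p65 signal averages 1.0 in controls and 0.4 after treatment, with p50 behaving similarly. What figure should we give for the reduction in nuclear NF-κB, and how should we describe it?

The calculation is (1.0 − 0.4)/1.0, or a 60% reduction in normalised nuclear p65. Whether that fairly describes the nucleus depends mainly on the fractionation and the reference protein.

Cytoplasmic carry-over deserves consideration because much of a cell's p65 is usually cytoplasmic. Similar contamination in both arms would add background to each and make the true reduction somewhat larger than measured. For example, if 0.1 of each signal were carry-over, the reduction would be about 67%. Creating the whole effect would require much dirtier control nuclei, or substantial selective leakage from treated nuclei, across three parallel preparations. Nothing described suggests that. Probing the nuclear fractions for tubulin would document purity, but ordinary contamination is unlikely to change the conclusion.

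Lamin B1 can be cleaved during apoptosis, which alantolactone may induce at higher concentrations. Losing intact lamin would raise the treated ratio, however, and so understate the reduction. Producing 0.4 through the denominator alone would require a 2.5-fold rise in lamin per unit of loaded protein, which is implausible and would be obvious on the blot.

The figure to report is therefore about 60%. Suitable wording is: "Alantolactone reduced nuclear p65, normalised to lamin B1, by approximately 60% relative to vehicle (to 0.4 of control; three independent experiments), with a similar reduction in p50." The concentration, exposure time and variation between experiments should accompany it, and p50 should have its own value. This describes the nuclear abundance of the two subunits, and does not establish a 60% fall in DNA binding or transcription, or show that nuclear import was blocked. Provided the cells remain largely viable, it is a sound basis for choosing that concentration for the gene-expression studies.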